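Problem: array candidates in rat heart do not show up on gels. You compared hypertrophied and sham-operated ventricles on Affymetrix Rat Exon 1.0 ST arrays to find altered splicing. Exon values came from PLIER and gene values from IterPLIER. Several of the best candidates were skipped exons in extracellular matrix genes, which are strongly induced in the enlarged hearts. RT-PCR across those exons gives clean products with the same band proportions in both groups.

**Explanation.** The gels may well be right. Your splicing index subtracts an IterPLIER gene change from a PLIER exon change, and the former usually has the greater magnitude. Normally spliced exons therefore seem to lag behind an induced gene and are scored as skipped. In repressed genes they seem to fall less and are scored as included.

**Diagnosis.** Across all tested exons, correlate SI = ΔE − ΔG with ΔG on the log2 scale. A clearly negative value, such as −0.5, points to this mismatch, especially if the repressed genes contain almost nothing but inclusion calls.

**Correction.** Rebuild both tables from the CEL files with `apt-probeset-summarize -a rma`. Pass the core probeset list with `-s` for exons and the core meta-probeset file with `-m` for genes. Restrict the analysis to detected, uniquely hybridizing exons in genes expressed in both sets of hearts, then test exon minus gene signal again without further transformation.

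**Verification.** Choose new targets once the correlation is near zero. Continue running gels, since a list free of this bias can still contain false calls.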